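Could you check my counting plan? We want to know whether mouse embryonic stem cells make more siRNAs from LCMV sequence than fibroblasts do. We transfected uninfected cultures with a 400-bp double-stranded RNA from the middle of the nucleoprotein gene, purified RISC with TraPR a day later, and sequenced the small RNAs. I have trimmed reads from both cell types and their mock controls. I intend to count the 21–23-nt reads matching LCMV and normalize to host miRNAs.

Your plan is suitable. Counting by size becomes unreliable during LCMV infection, when abundant fragments from viral 5′ ends carry a non-templated G, survive RISC purification and spill from a 20-nt peak into the siRNA window. Those fragments appear largely Dicer-independent and need their own tally. Your cultures were uninfected and received only an internal piece of one gene, so they have neither viral transcription nor segment termini to supply them.

Go ahead as follows.

1. Map the 18–32-nt reads to the mouse genome plus the transfected sequence, counting each read once.
2. Count all 21–23-nt reads matching either strand of that sequence.
3. Multiply by 1,000,000 and divide by the host miRNA reads in the same library.
4. Plot lengths by strand and look for a peak near 22 nt. Without one, call the reads candidate siRNA-sized reads, since transfected RNA also degrades.
5. Confirm that the mock libraries have negligible matches.

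Compare the cell types on that value, bearing in mind that their RNA uptake and total miRNA content may differ.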